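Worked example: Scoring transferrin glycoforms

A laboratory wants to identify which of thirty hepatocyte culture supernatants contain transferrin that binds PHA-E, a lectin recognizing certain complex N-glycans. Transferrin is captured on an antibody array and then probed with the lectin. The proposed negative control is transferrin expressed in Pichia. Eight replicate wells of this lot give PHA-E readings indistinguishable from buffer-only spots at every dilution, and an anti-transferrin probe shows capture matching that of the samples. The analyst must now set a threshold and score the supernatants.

The yeast protein is a suitable control here, and the threshold can be calculated from it in the usual way.

Caution is needed when a control is assumed negative from its glycan composition alone. Yeast glycoproteins showing only high-mannose N-glycans can bind the galactose lectins ECL, GSL-1 and EEL, sometimes strongly enough to put a cutoff above true positives. The effect has not been found uniformly and its cause is unproven, which is why each pairing of control and lectin should be checked by measurement.

In this example, that measurement is already in hand. The probe is PHA-E, and the control reads at buffer level despite being properly captured. It has no unexpected binding that could inflate the threshold. The analysis therefore proceeds in five steps.

1. Confirm that the capture antibody's glycans were oxidized and blocked, so that the lectin reports on the captured protein.
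2. Select an input at which positive samples still give increasing signal with increasing amount. Saturation can distort comparisons.
3. Apply the same background correction to controls and samples, and exclude spots with visible printing defects.
4. Calculate the mean and standard deviation of the eight control wells at that input. The cutoff equals the mean plus three standard deviations.
5. Score supernatants whose replicates consistently exceed the cutoff as containing PHA-E-reactive transferrin. Repeat those whose replicates straddle it.

Replacing this control with an enzymatically digested preparation would consume sample without correcting any error. The report should state the control lot, its agreement with buffer and the resulting cutoff. The control's suitability applies to this lot with PHA-E, so a student adding another lectin or opening a new lot should repeat the comparison with buffer before scoring.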